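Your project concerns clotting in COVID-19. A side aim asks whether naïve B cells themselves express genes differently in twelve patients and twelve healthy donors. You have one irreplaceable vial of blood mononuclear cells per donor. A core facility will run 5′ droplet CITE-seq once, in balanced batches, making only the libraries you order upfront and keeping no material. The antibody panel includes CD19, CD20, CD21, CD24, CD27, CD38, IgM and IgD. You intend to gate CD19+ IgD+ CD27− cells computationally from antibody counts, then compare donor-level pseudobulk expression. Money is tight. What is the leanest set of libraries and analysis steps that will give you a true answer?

Each vial gets thawed, washed and stained, and fragile cells drop out along the way. Plasmablasts should suffer more than resting B cells, so I can accept that. Naïve cells will be only a few percent of what's loaded, but several thousand cells per donor should generally leave enough for pseudobulk, and balanced batches keep processing separate from disease.

In the droplet, a B cell shares its barcode with ambient RNA and any attached platelet. That could matter in patients prone to clotting, but transcripts such as PPBP and PF4 are recognizable in the expression data. They don't call for another library.

Then the cell becomes cDNA, including its rearranged receptor. The expression library samples that sequence too patchily in resting cells for dependable mutation calls. Unless I order receptor enrichment, the full sequence goes out with the core's leftovers.

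Would I miss it? My gate admits transitional cells and CD21-low activated cells, which CD24, CD38 and CD21 can separate. But it also admits IgD-positive memory cells lacking CD27, some of which look naïve across this panel, though labs' results differ on how many get in. If their share differs in patients, pseudobulk would report a changed mixture as changed expression. Removing them by transcriptome is partly circular, since expression is my outcome. Somatic mutation gives me independent evidence of their history. They may prove rare, but I can't go back for that evidence, and receptor libraries need comparatively little sequencing.

I'll order gene expression, antibody and B cell receptor libraries, with no T cell receptor library. Within the planned gate, I'll keep CD21-positive, nontransitional cells with essentially unmutated IgM or IgD heavy chains, then compare donor pseudobulks with batch in the model. Hidden memory cells are a risk of unknown size, but I'm fairly confident this is the cheapest design that supports a claim about naïve cells themselves.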